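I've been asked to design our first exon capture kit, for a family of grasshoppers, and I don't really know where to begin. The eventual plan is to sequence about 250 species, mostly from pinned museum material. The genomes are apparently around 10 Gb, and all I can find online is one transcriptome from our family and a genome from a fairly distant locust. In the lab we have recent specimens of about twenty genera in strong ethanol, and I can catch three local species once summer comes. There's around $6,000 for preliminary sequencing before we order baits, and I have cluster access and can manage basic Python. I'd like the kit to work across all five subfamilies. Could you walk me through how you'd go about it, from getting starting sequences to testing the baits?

I'd spend the money on transcriptomes spanning the subfamilies, starting with your ethanol specimens, then design baits for about 1,000 single-copy exons. At 10 Gb, useful genome coverage is too expensive.

- Spiders in 95% ethanol can retain usable RNA for years at room temperature, probably because dehydration slows breakdown. Grasshoppers are less certain, so pilot a few, including the oldest, keeping vouchers. Blot dry, grind over liquid nitrogen, extract with TRIzol and glycogen, and sequence amplified cDNA from those with the best Bioanalyzer size distributions.
- If they assemble well, cover two genera per subfamily. Fill gaps with your three local species or colleagues' specimens in RNAlater. Ten libraries at 30 to 40 million read pairs should cost roughly $3,000 to $4,000.
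- Assemble with Trinity, screen out gut contaminants, check with BUSCO, and find single-copy genes with OrthoFinder, including the public transcriptome and locust proteins.
- Align to the locust genome with miniprot to locate exon boundaries, which are usually conserved. Keep exons over about 200 bp found in most subfamilies, discarding repeats and likely paralogs.
- Design about 20,000 to 40,000 baits of 80 to 120 bases at 2x to 3x tiling. Include multiple versions wherever subfamilies differ by more than 10 to 15%.
- Use the remaining money for a pilot of 16 to 24 libraries covering every subfamily, mixing ethanol and pinned specimens. Hybridise at 60 to 62 °C, pool old and fresh material separately, and assess recovery and paralogy with HybPiper.

Expect low on-target rates with genomes this large, so test a second capture round. Order the smallest kit first so you can replace failing baits.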